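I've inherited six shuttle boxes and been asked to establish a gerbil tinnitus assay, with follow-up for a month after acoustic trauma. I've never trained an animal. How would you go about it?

I would use conditioned avoidance, teaching gerbils to cross the hurdle during sound and stay put in silence. Tinnitus should then appear as extra crossings during silence. Start with a pilot of about six animals, get the shock and exposure procedures approved, and arrange a few days with someone who trains rodents.

First, calibrate sound at head height, verify the shock across each grid, and check that boxes cannot hear one another. Use gerbils around three months old, handle them daily for a week, and give them two sessions to explore. Lift them in cupped hands or a tube, never by the tail, and let any handling seizure resolve before testing.

Run about 60 trials daily, presenting sound at 60 to 65 dB SPL for up to six seconds, followed by a mild scrambled shock if they have not crossed. Start near 0.2 to 0.3 mA, use the lowest effective current, and cap it at a few seconds. Vary the intervals and sound frequencies so they learn the general rule. Aim for 80% avoidance over three sessions, allowing two to three weeks, then collect a stable baseline of crossings in matched silent windows.

Validate with salicylate, around 200 to 300 mg/kg, against saline, testing two hours later. For trauma, a reasonable pilot is 2 kHz at 115 dB SPL for 75 minutes under anaesthesia, with one ear plugged to preserve cue detection. Measure ABRs before, afterwards and at the end. Start with roughly 12 exposed animals and 12 anaesthetised shams, expecting only some to develop tinnitus, and test blind each week. Keep sound trials reinforced so avoidance survives the month, and never shock silent crossings after exposure.

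If training proves unreliable, gap inhibition of startle needs no training and suits repeated testing, although it requires different equipment and is confounded by hearing loss. Whichever you use, track general activity, because a restless gerbil can look like one with tinnitus.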